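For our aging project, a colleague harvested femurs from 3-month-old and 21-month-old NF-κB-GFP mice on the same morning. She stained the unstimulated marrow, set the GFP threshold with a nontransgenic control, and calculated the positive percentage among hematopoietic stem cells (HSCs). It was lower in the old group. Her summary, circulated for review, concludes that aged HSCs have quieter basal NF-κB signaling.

A cell enters this count by making enough GFP to be seen, and leaves when it dims or stops being an HSC. Mild chronic activation may never be counted, while strong activation may push old HSCs to differentiate. Her result is therefore compatible with increased signaling.

The essential revision is an independent measurement on fresh material. She should assay phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, along with Il6 mRNA and surface IL-6R and TLR4 in HSCs. Her conclusion stands only if these are also lower.

To understand the GFP result, she should check whether CD34+ progenitors are spared the drop, then test induction by culturing LSK cells for eight hours with and without LPS plus Pam3CSK4. She should also replate sorted HSCs and calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies) for each age.

If old cells show higher endogenous activity, normal induction and a bigger deficit, loss of activated HSCs is plausible. She should word that cautiously, since support comes from a single reporter line and exit has not been traced.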